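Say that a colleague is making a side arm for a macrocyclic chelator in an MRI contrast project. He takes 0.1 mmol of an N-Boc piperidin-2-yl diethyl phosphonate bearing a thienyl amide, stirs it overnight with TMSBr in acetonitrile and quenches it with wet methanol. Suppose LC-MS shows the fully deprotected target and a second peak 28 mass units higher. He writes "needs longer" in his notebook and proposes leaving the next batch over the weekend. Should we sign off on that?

The next batch needs a change of recipe. His reading assumes that the heavier peak is the monoethyl ester, but the N-ethyl product has exactly the same mass. Bench experience says to expect N-alkylation when TMSBr removes the esters and Boc from this kind of piperidine in one pot. Released ethyl bromide is the probable agent, though that has not been shown directly. A weekend of stirring will not take an ethyl group off nitrogen.

The change that matters is to have 3-mercaptopropyl silica and triethylamine both present before the TMSBr arrives.

1. He should mix 0.1 mmol of substrate with 3.5 equivalents of the thiol silica, about 290 mg at 1.2 mmol/g, and hold the mixture under high vacuum for at least 30 minutes.
2. He should add enough dry acetonitrile for the slurry to stir, then 6.0 equivalents of triethylamine, and allow 5 minutes at room temperature.
3. At 0 °C, he should add 5.0 equivalents of TMSBr in acetonitrile dropwise, which keeps the base in excess.
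4. The mixture should stir at room temperature for 12–48 hours, until both esters and the Boc group have gone.
5. One workup to try is filtration, evaporation, hydrolysis in aqueous methanol and reversed-phase desalting.
6. If he wants better water solubility, he should freeze-dry the product from 0.1 M aqueous HCl.

He should hold some precursor back, since the yield can be as low as about a fifth.

If the +28 peak persists, proton NMR will identify it. The sample must be desalted first, because triethylammonium salts have N-ethyl signals of their own. An ethyl on oxygen would justify more time or TMSBr, whereas an ethyl on nitrogen would be a reason to try more thiol silica. We should sign off once both additives are written into his procedure.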